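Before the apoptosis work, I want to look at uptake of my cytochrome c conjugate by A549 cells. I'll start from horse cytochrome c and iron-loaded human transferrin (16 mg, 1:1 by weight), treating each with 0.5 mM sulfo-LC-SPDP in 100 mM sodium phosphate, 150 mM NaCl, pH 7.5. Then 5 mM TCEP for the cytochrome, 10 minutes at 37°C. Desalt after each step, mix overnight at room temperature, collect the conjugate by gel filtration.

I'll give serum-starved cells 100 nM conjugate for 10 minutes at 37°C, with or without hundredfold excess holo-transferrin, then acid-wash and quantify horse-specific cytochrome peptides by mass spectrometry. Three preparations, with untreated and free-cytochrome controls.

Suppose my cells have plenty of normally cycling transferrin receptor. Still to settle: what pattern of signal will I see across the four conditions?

Uptake should follow the transferrin receptor, since 100 nM gives substantial occupancy and ten minutes loads endosomes. Acid washing removes most surface-bound conjugate.

Could coupling unfold the proteins enough to prevent this? That is unlikely. At pH 7.5, this much linker should modify only a few surface lysines. Cytochrome c has no disulfides for TCEP to break, and desalting protects those in transferrin. Peptide detection also does not require folded cytochrome.

The expected pattern therefore holds across the three preparations. Conjugate alone should give by far the highest signal, excess holo-transferrin should cut it to near the low, nonspecific level of free cytochrome, and untreated cells should show essentially none.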